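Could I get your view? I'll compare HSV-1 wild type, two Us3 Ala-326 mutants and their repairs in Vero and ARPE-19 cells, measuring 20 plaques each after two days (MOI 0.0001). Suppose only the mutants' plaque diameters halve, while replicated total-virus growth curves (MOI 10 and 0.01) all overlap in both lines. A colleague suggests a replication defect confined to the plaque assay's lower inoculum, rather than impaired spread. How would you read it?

The colleague's proposal depends on cells experiencing something different at the two low inocula. By Poisson statistics, about 1% of cells are infected at MOI 0.01, and roughly 99.5% of those receive a single infectious unit. At MOI 0.0001, essentially all infected cells receive one. The hundredfold dilution thus changes the number of starting foci while barely changing the dose per founding cell. Later rounds are seeded by neighbouring infected cells in either case. A defect in replicating from a single infectious unit should therefore also appear at MOI 0.01.

A more serious possibility is that the growth curves conceal a modest defect, because the culture at MOI 0.01 runs out of cells and a slower virus could catch up. However, half the diameter means roughly a quarter of the area and of the infected cells. With a cycle of roughly 12 to 18 hours, two days allows only about three rounds, so replication would need to be appreciably delayed or reduced in each. That should separate the rising portions of the curves, or shift the single-step curve at MOI 10. Matching endpoints alone would be weak evidence, but replicated curves that overlap throughout in two cell lines make this unlikely.

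The overlap at MOI 0.01 is also compatible with a spread defect. In liquid medium, released virions can reach distant cells and bypass inefficient transfer between neighbours. Under a plaque overlay or neutralising antibody, expansion depends mainly on that local transfer.

The best reading is that the Ala-326 substitutions impair cell-to-cell spread without measurably reducing infectious virus production. Two mutants with the same phenotype, each restored by repair, tie the effect to that Us3 position. The data do not identify the affected step in spread, but they give no support to a replication defect confined to the lower inoculum.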